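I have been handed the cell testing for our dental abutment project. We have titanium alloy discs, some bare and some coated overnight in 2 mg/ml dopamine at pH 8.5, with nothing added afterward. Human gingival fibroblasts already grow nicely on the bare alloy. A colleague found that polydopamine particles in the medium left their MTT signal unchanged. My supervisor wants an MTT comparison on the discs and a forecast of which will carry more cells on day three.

My first instinct is to back the stickier disc, but the bare alloy already holds these cells, so there is little to gain. Contact with polydopamine alone can slow division, and that cost compounds. I will forecast a higher signal for about 12 hours, then a lower one over 24–72 hours, with fewer cells of normal activity. The particle result does not reassure me, since the effect requires contact with the coating.

I should hold that forecast loosely. Results from other labs are mixed, and the detailed division evidence comes from marrow stem cells. I need a pilot to see whether my fibroblasts show a gap and how large it is.

I will compare bare and coated discs, adding a more dilute and a briefer treatment, which may show nothing. If we try grafted collagen, it gets its own group, because it can raise the signal in a way that serum will not.

I will seed no more than about 12,000 cells per square centimetre, equivalent to roughly 4,000 per well of a 96-well plate. At 6, 24, 48 and 72 hours, I will divide the blank-corrected coated signal by the bare signal to find the crossover.

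Parallel discs will give me cell numbers from DNA. If signal divided by cell number is unchanged, the deficit is in numbers. EdU will tell me whether division has slowed, and I can calculate doubling time as elapsed time × ln 2 / ln(final count / initial count) while growth is exponential.

Adhesion needs its own measurement, so I will secure the discs, spin them inverted at 900 g for 10–15 minutes, and record the fraction of cells retained.

Finally, I will expose MTT and its formazan to cell-free coated discs, repeat the particle test with this batch, and cross-check with ATP. I will not call the coating cytotoxic on a low MTT value alone.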